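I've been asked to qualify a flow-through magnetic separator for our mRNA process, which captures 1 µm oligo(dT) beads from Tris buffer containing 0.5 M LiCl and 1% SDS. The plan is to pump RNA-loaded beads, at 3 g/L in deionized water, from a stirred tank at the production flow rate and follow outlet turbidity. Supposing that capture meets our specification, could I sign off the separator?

I would be crediting individual beads with the behaviour of whatever objects reach the magnet, without ever seeing those objects. Wherever units can gather unnoticed, each apparent unit carries too much material. Microscopists meet this with silica nanoparticles, which can look well dispersed in serum-free medium yet clump on cells, where one spot hides many particles.

My equivalent of that spot would be a knot of beads, which a magnet catches more easily than a lone bead. Clumping also lowers turbidity at the same bead mass. I could therefore approve a separator that leaks product in real use.

My instinct says that charged beads should be best separated in water, but for these loaded beads it is wrong. They can grow to 3–6 µm within minutes in stirred water, while staying near 1.1 µm in our salty SDS buffer. The likely explanation is linking by RNA and stabilisation by SDS.

So a pass in water wouldn't justify signing. I'll use process buffer, sonicate the feed for one minute at about 50 kW/m³ before each run, and size it immediately and every five minutes, with microscopy to confirm that I'm capturing single beads.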